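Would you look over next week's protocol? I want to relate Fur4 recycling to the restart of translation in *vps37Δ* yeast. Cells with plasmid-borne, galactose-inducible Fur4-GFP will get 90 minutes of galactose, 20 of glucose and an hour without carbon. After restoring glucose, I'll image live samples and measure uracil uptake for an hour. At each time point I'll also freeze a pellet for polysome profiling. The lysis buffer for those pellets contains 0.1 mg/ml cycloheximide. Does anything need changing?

Your protocol is sound. The time to worry about cycloheximide in this strain is when living cells receive it at refeeding, because 0.1 mg/ml then stops Fur4-GFP from detectably reappearing at the plasma membrane. Yours is in the lysis buffer. It touches only harvested material, where it does its usual job of holding ribosomes on their messages. The cells that you image and assay never encounter it, and your glucose step already turns off the Fur4-GFP promoter.

Take the first set of samples at the end of starvation, so that all three measurements share a baseline. After refeeding, draw the imaging, uptake and polysome samples together. Collect and freeze the polysome samples quickly, without washing refed cells in glucose-free medium, since yeast polysomes collapse within minutes of losing glucose. Keep the lysates cold, and plot the polysome-to-monosome ratio on the same time axis as the other two readings.

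Keep the buffer as it is, and read a joint rise in surface fluorescence and uptake as recycling.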